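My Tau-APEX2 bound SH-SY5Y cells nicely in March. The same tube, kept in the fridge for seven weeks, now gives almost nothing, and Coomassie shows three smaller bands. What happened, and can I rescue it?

It has most likely been proteolyzed. Tau is disordered, so trace proteases or microbial growth can readily clip it away from APEX2 over seven weeks at 4°C. Cleavage is irreversible, so I'd make a fresh prep. Size exclusion is only worth trying if a substantial full-length band remains.

Purify quickly and cold with protease inhibitors, and follow the affinity step with cation exchange or size exclusion. Skip the boiling used for plain tau, which would destroy APEX2. Snap-freeze single-use aliquots with 10% glycerol, store at -80°C, and use each on the day you thaw it.

Before returning to cells, check integrity by gel and peroxidase activity with Amplex Red. Intact protein with weak activity may just need heme reconstitution.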